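What does an inhibitor's effect actually measure? Lake ecologists add BES to stop methanogenic microbes, and take the fall in methane production as their contribution. Yet in oxygenated water BES can also stimulate production, possibly through photosynthetic bacteria. Subtraction then undercounts the methanogens, and can even give a negative answer.

Protein chemists use BRICHOS to stop membrane-damaging amyloid clusters from forming on fibrils. It also neutralises clusters that formed from free protein. Counting all the lost activity as fibril-derived gives that route too much credit.

Each difference contains a second action, which can either mask the target's contribution or swell it.

**Exercise**

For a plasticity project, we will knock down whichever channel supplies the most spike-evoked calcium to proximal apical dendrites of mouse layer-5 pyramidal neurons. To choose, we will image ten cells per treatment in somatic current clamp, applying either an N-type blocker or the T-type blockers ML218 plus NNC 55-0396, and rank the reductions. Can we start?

**Solution**

This ranking also rests on differences, and every channel depends on a spike that the drugs are free to alter. N-type channels can activate BK potassium channels, which help end the spike. Blocking them then widens it and admits calcium elsewhere, so the signal rises, as methane can with BES. The T-type pair can shrink the spike and so, like BRICHOS, probably removes signal belonging to other routes. We could spend months knocking down the wrong channel.

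Subtraction gives a share only if block is selective and the local spike stays the same. Not every laboratory finds the same effects, so test this before ranking. Image voltage at the calcium site at 20 kHz under each treatment, comparing height and width in 8–10 cells. Where the spike shrinks, leave the share unresolved and try an unrelated blocker. Where it widens early or calcium rises, block BK with 1 μM iberiotoxin, add the calcium blocker, and calculate 1 − both/iberiotoxin alone, labelling this as the share during a broadened spike.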